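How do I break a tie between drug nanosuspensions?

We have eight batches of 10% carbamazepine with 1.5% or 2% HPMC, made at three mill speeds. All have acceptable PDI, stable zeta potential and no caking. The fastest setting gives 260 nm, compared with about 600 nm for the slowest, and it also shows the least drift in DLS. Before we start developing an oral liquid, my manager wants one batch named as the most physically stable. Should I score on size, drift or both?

Best answer: Screen all eight by optical microscopy, fresh and after warm storage, and score only those that stay free of needles. Size and drift could both reward a batch that has already recrystallised. DLS follows the dominant fine population, while a few large crystals can drop out unnoticed. Zeta potential and lack of caking do not test crystal growth either.

I would watch the 260 nm batch most closely. Reducing the radius raises solubility, so hard milling supplies material for growing crystals, and heat accelerates the process.

1. Take newly milled samples and redisperse them. At 200× and 500×, record whether needles above 2 µm are present. Use undiluted drops, a constant number of photographed fields and slides protected from evaporation.
2. Mark any positives as having failed at the outset. Do not count them in the storage results.
3. Put the negatives in closed vials for ten days, with one set at room temperature and another at 40 °C.
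4. Repeat the examination, with DLS on the same days. Dilute for DLS in carbamazepine-saturated solution filtered at 0.1 µm.
5. Reject on needles alone. Break any remaining tie however you like, then reproduce the pass in independent batches and in the oral vehicle.
6. If you lose all eight, slow the mill and try HPMC at around 3%. Recheck the slides, since viscosity will not tell you whether it worked.

With a larger set containing enough passes and failures, regress needle probability p on initial diameter d using ln[p/(1−p)] = a + bd. Keep conditions separate and report −a/b, the 50% point, with its uncertainty. A negative slope points to finer batches being riskier, although size and mill speed are entangled in your design.

Support for this procedure is limited and may not carry across drugs, so do not borrow anyone's size cutoff. Shelf life needs its own study. Until you have images, tell your manager that crystal growth remains unassessed.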